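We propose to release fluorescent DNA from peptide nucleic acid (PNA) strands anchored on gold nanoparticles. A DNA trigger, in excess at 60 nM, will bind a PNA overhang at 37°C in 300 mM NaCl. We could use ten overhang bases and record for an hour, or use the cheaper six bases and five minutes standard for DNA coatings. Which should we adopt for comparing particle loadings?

The second option takes its economy from experience with a different polymer. A rule of thumb retains the properties of its source, and projects them onto whatever comes next. For instance, fine copper powder degrades certain pesticides during sample cleanup, and that reputation wrongly attaches to coarse, well-rinsed granules, which are gentle in solvent, probably owing to their smaller surface.

Here the transferred reputation is DNA's speed. I suspect that five minutes would catch only part of the release, making well-loaded particles look sparsely coated.

I recommend the first option. In solution at this temperature and salt, the familiar six-base plateau does not hold for PNA. Rates rise through ten bases, where they merely approach 10⁵ M⁻¹s⁻¹, against 10⁶ for DNA. At 60 nM, plan on about 6 to 21 minutes for 90% release. Crowded gold surfaces may shift this, so read every 30 seconds and establish full release independently before comparing loadings.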